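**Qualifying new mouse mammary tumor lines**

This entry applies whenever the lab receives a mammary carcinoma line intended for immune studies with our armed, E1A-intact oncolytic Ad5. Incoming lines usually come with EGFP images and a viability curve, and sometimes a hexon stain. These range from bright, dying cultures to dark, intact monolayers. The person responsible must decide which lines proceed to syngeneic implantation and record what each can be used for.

Infection of mouse cells can stop after early gene expression. A line without EGFP, hexon or killing may therefore still express E1A, raise MHC I and CD80, and respond in vivo. Let E1A decide, treating the doses and times below as starting points.

1. Infect at 0, 10, 100 and 1,000 PFU per cell. Run a permissive human line in parallel to show that the stock and assays work.

2. Blot for E1A at 24 and 48 hours, including an immediately washed sample to reveal inoculum carryover. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA is insufficient because particles may merely be stuck to the surface.

3. **Keep every line with newly expressed E1A.** Reject one only when the highest dose gives no detectable E1A and the positive control works. This step matters most, because neither darkness nor reputedly low receptor levels proves failed entry.

4. Follow reporter, therapeutic transgene, hexon and viability through day four. These define a line's uses, since work on lysis, spread or payload activity requires cells that support those processes.

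5. Stain live cells for MHC I and CD80 at about 100 PFU per cell, while E1A is detectable. Never gate on EGFP, because dark cells may respond. Calculate (treated median fluorescence − background) / (mock median fluorescence − background) across three independent experiments.

6. Compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice, starting with five intratumoral doses of 7.5 × 10^8 PFU. These arms show whether active virus and payload matter. Deplete CD8 cells to test immune dependence.

Check every new pairing, because this approach rests on one mouse line and one backbone. E1A marks entry but is not a proven cause of immunity. Do not use this procedure for E1-deleted vectors.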